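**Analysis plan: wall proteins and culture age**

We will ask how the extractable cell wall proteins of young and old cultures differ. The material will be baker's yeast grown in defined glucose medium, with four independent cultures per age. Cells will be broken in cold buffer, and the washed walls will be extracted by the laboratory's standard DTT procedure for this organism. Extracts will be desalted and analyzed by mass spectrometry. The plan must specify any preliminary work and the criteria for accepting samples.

The walls in this study come from baker's yeast and consist chiefly of glucans, mannoproteins and chitin. They are not plant walls, and the defined medium introduces no plant material. Extraction with DTT is an established way to release proteins from them.

Severe browning despite DTT is a concern in certain plant preparations, notably older Marchantia thallus tips handled at pH 4.6, where the color persists through 10DG desalting. Darkening of that kind warrants a small trial of TCEP, DTT and polyvinylpolypyrrolidone together at grinding. Our study shares the wall isolation and the age comparison, but uses material for which the standard procedure works. No additive trial is scheduled.

Samples from both ages will be processed side by side with equal handling times. Acceptance will require enough protein for digestion and consistent SDS-PAGE patterns among replicates. Equal protein amounts will be digested and injected in random order. We will compare normalized log intensities between ages, treating each culture as one replicate, and report differences at a 5% false discovery rate.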